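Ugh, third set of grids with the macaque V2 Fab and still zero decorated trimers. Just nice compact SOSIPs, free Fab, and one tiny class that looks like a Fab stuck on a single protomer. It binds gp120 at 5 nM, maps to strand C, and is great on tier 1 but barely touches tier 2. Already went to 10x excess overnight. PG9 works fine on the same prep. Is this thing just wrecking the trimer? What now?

Probably not, given all those compact trimers. Your profile suggests it needs an occluded-open trimer, where the protomers rotate outward but stay assembled, exposing hidden V2 surfaces. Your tiny class is probably Fab catching already loose protomers.

Skip the fourth set of identical grids and test neutralization without the N156 glycan, which stabilizes the apex. If potency jumps, make an N156Q SOSIP, keeping N160 and your stabilizing mutations. Some N156 mutants bind PGT145 poorly and form more non-native particles, so check binding before using that column. If it's weak, use 2G12, provided your Env binds it. Follow with SEC and confirm intact trimers by EM.

Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Image the parent with Fab and the mutant alone too.

Glycan removal may not suffice, so next try another strain or a more open tier 1 Env, confirming binding by BLI. Soluble CD4 plus 17b is a last resort, since it displaces V1V2.

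Meanwhile, compare SOSIP with and without Fab overnight by SEC or blue native PAGE. An unchanged trimer peak means scavenging. If it shrinks as protomer complex grows, try grids after 5 to 30 minutes. If the 5 nM came from IgG or another strain, check this Fab against matched gp120.

Failing that, complex it with gp120 at a two to threefold excess, add VRC01 Fab for bulk and orientation, and purify by SEC. V2 may be floppy there, so for detail, crystallize with a V2 peptide, which CH58-like antibodies bind as a helix or coil.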